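Glance at an injured zebrafish heart whose regeneration has been blocked with a metalloproteinase inhibitor, see extra cells containing smooth muscle actin, and you'll announce activated fibroblasts. That would be reasonable in a mammal. But these cells lack a fibroblast reporter, and may come from the heart's lining.

Or give mice an antibody against CD4 to remove helper T cells, and watch a transplanted myeloma grow more slowly. Were the helpers harmful? You can't say, because the antibody probably hits CD4 on the tumour as well. Each time, we have trusted a marker's name in a setting where other cells can share it.

Try this one.

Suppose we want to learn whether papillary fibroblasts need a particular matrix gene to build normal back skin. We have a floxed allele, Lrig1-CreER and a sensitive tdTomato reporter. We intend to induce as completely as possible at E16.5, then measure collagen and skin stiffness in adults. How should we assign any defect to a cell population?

If the driver's name makes the assignment, then whatever else it touches contributes under that name. Our red signal, like the actin stain, may identify extra cells. Our deletion, like the antibody, may act on them. We could credit papillary fibroblasts with collagen made a layer below.

And here is something you couldn't deduce. Sparse Lrig1-CreER induction at E16.5 marks chiefly arrector pili and dermal papilla, but efficient induction takes in reticular fibroblasts, abundant sheath cells and occasional Sca1+ cells in the fat. So map a pilot litter, counting labelled over total PDGFRα+ cells in every compartment. Check deletion itself by layer, because reporter and target can recombine differently. If the deep cells have lost the gene, attribute the defect to the whole targeted population, reticular and sheath cells included.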